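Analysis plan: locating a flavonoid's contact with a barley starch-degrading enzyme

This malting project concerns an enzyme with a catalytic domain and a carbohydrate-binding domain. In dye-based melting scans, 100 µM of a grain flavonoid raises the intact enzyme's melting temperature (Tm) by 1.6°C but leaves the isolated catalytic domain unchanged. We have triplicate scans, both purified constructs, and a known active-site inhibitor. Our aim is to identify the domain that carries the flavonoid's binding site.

The shift is under 2°C despite a high flavonoid concentration. Exposed hydrophobic surfaces bind many molecules weakly, so even a detergent could give a shift that vanishes with the deleted domain. Replication and dose dependence cannot exclude this, because nonspecific binding can show both.

1. We will prepare each construct at 7.5 µM in matched buffer and DMSO. Each will receive vehicle, flavonoid, known inhibitor, or 100 µM CHAPS, well below that detergent's critical micelle concentration.

2. We will also combine flavonoid with saturating inhibitor. A further shift will suggest contact outside the active site without establishing specificity.

3. We will calculate ΔTm = Tm(with additive) − Tm(matched reference), estimating uncertainty from replicates. The central comparison is flavonoid against CHAPS on every construct. If their patterns match, the scans cannot establish a site.

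4. We will test saturation by surface plasmon resonance, using twofold dilutions from 200 µM if solubility permits, with the inhibitor as a positive control. We will fit response against concentration as R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response multiplied by the flavonoid-to-protein molecular weight ratio.

5. We will check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats will not exclude weak binding, since a sigmoidal curve requires protein well above Kd.

6. We will assign a domain only if binding saturates with plausible stoichiometry and the constructs agree. A detergent-like shift without saturation will be reported as a domain-dependent interaction with no evidence of a specific site over the tested range.

Evidence for this control is limited and mixed across laboratories. Detergents can raise or lower Tm, so whoever runs this plan must measure the direction and size of the background with our enzyme. Specific ligands can also give small shifts, and matching CHAPS would neither prove a shared mechanism nor exclude inhibition.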